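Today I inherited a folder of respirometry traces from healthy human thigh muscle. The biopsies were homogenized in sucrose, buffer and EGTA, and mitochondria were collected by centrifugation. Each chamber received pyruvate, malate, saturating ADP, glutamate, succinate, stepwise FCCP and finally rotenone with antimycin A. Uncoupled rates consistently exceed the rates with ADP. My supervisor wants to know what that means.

In digitonin-treated blood mononuclear cells, I'd suspect underdosing here, since unopened cells admit FCCP but exclude ADP. I would then compare doses in complete runs, seeking high, matching rates.

These are isolated mitochondria, though. No plasma membrane blocks ADP, and no detergent was used, so the ordinary interpretation stands: phosphorylation capacity limits coupled respiration.

I'll subtract the inhibitor-resistant rate from the uncoupled (E) and ADP-stimulated (P) readings, calculate (E − P)/E, and report that as the fraction of electron transfer capacity in excess.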